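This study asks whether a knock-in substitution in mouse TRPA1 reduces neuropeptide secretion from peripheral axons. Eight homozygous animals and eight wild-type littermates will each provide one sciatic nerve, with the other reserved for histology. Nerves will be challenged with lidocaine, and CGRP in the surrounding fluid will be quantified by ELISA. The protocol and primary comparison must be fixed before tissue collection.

**Stimulus.** All nerves will receive a single exposure to 10 mM lidocaine, at which TRPA1 loss eliminates more than nine-tenths of release. We will allocate none to 30 mM. Although that might seem a stronger challenge, it reduces wild-type output and triggers secretion that needs neither TRPA1 nor TRPV1, partly through stored calcium. Even a nonfunctional allele could then appear harmless.

**Collection.** Anhydrous lidocaine hydrochloride will be dissolved at 2.71 mg/mL in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium, at pH 7.4. Following a 30-minute wash, we will collect four five-minute fractions, with lidocaine only in the third. All steps will run at 32°C.

**Analysis.** The endpoint is fraction three minus fraction two, compared between genotypes by a two-sided Mann–Whitney test. Near-abolition will indicate severe impairment, and a smaller decrease will suggest partial impairment.

**Limits.** The supporting evidence covers only two concentrations and five-minute exposures. If double-knockout nerves become available, we will verify that our stimulus evokes no release from them.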